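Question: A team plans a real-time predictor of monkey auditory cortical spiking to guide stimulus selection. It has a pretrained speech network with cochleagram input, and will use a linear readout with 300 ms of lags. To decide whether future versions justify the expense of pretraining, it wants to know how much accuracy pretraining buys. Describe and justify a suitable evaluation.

Model answer: Valuing a step requires a stand-in for having skipped it. If the stand-in is worse than skipping it would really be, the step is overvalued. Shuffling the pretrained weights carries this risk: they are typically larger than initial weights, and once shuffled they probably saturate units and block stimulus information. The team could then pay for pretraining to gain accuracy that an untrained network largely provides free.

The control should be the same architecture with default initialization, run with several seeds and identical preprocessing, without trained weights or normalization statistics. To validate it, fit the readout directly to the cochleagram with the same 300 ms of lags. Early untrained layers should perform similarly, and much lower scores warrant a search for saturated or silent units. The accuracy bought is the trained score minus that of the validated control.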